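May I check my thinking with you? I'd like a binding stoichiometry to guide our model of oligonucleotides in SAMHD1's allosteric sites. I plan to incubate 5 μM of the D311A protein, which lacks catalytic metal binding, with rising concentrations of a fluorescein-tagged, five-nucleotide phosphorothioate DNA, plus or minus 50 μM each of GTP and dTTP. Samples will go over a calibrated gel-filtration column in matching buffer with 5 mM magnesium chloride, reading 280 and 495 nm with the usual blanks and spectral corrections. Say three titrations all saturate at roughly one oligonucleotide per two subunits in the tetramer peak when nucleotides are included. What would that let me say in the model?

I'll begin with what the ratio measures. Absorbance at 495 nm counts labelled oligonucleotide, and corrected absorbance at 280 nm counts protein, so I get the average composition of the tetramer peak. Bound GTP and dTTP add some absorbance at 280 nm, but even uncorrected I'd put that at roughly 10–20%, well short of turning four oligonucleotides into two.

I next wonder whether D311A changes the assembly. It would have to alter allosteric binding or subunit contacts enough to change the number bound at saturation. D311 coordinates metal in the catalytic site, separate from the allosteric pockets, and the protein would still be forming tetramers. Coupling between sites could shift affinities, but a different saturation count seems unlikely. The mutation also prevents dTTP hydrolysis during the experiment, whereas the wild type would consume its own activator.

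Could oligonucleotide dissociate on the column and make a full tetramer look half full? Gel filtration can underestimate occupancy, and repeating it wouldn't remove that bias. About half would have to be lost each time, though, while the tetramer survived. With matching buffer and a plateau near a simple ratio, I find that less likely than real partial occupancy, particularly if the 495 nm signal tracks the protein without substantial trailing.

I would therefore model about two oligonucleotides per tetramer in the presence of GTP and dTTP, stating that this was measured with D311A and this labelled phosphorothioate 5-mer. It supports a mixed-occupancy tetramer, with oligonucleotides taking two of the four paired allosteric sites and nucleotides plausibly filling the others. The two-per-tetramer average is the measurement, while the location, arrangement and nucleotide occupancy are the model's interpretation and need structural or competition evidence.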